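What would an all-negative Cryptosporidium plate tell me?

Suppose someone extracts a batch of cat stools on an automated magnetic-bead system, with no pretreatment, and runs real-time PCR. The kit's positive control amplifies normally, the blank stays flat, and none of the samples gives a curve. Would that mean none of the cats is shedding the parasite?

Best answer: It would not establish that. The positive control shows that the reagents work, but it contains none of your fecal extract. On the TANBead Maelstrom 4800, direct extraction of cat feces can delay this PCR by about six cycles and miss true positives. With another kit or PCR mix, treat that as a risk to check.

1. Choose about ten of the negative extracts. Put 2 µL of each into separate reactions with a fixed amount of target DNA, and run equally spiked water controls alongside.
2. Calculate delay = extract Ct − mean water Ct. As working limits, more than 1 cycle means inhibition and more than 3 means strong inhibition.
3. If it is strong, weigh out pairs of 100 mg stool aliquots. Include known positives stored the same way as your samples.
4. Working in a fume hood, give one member of each pair 1 mL of chloroform:methanol (2:1, v/v). Mix hard for 30 seconds and vortex for 10 seconds.
5. Centrifuge at 2,000 rpm for 5 minutes, remove both liquid phases, and dry what remains for 10 minutes at 40°C.
6. Extract both members normally. Compare spike delays in the negatives and parasite Cts in the unspiked positives. You need both, since DNA added at the PCR stage cannot show losses during washing.

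In the Maelstrom system, the wash reduces inhibitor carryover and typically removes three to four cycles of delay. Although discarding liquid sounds like discarding DNA, existing positives are kept and new ones can appear.

Most strongly inhibited samples stay somewhat inhibited, so the spike remains part of the routine. When a negative is still strongly delayed, try diluting or repurifying it. Keep the undiluted result too, as dilution thins out the target.

If washing shortens the delay and no known positive comes up later, adopt it and retest the batch.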